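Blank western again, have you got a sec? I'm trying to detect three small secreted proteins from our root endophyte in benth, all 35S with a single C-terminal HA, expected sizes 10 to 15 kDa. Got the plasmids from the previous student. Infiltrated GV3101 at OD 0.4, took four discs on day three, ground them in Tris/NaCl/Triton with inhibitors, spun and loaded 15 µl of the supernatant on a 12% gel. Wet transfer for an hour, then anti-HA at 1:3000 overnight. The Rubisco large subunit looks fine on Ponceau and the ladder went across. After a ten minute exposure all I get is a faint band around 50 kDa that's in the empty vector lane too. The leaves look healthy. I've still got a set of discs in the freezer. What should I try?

My first bet is that you're losing these small proteins in the gel or transfer. They run near the dye front on a 12% glycine gel and can pass through the membrane while Rubisco looks fine. Your blot also needs an HA positive control, since the 50 kDa band is just background, probably Rubisco.

1. Borrow an extract with a known HA-tagged protein, ideally a small one. Send the inherited plasmids for whole-plasmid sequencing too, checking that HA is in frame with no intervening stop codon.
2. Grind the frozen discs and add 2x SDS sample buffer with reducing agent directly, about 100 to 150 µl for four discs. Heat at 95°C for five minutes, spin and load 15 to 20 µl. This recovers wall-bound or insoluble protein that you may have discarded in the pellet.
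3. Run a 16% Tricine gel, or a Bis-Tris gel in MES, keeping the dye front on. A 15% glycine gel is a reasonable substitute.
4. Transfer to 0.2 µm PVDF in 20% methanol without SDS, for about 30 minutes at 100 V, kept cold. Put a second membrane behind the first and probe both with anti-HA at 1:1000. Look above the expected sizes too, as secreted proteins can be glycosylated.

Signal on the second membrane means you should shorten the transfer. If the positive control is blank, check the primary, secondary and substrate before changing anything else.

If the control works and the sequences are right, suspect tag loss or low accumulation. C-terminal tags are often clipped off in the apoplast, and a single HA is not very sensitive. Reinfiltrate with p19, include a GFP control, and sample on days two and three. A version without the signal peptide is a useful comparison, because a band there points to loss during or after secretion. The fallback is 3xHA just after the signal peptide cleavage site, or mass spectrometry of apoplastic fluid, which needs no tag.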